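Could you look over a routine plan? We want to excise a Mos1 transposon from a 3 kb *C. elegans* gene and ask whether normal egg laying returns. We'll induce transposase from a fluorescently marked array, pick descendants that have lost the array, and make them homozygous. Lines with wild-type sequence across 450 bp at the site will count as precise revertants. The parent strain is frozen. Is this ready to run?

Most people would ask whether the element might keep moving, but losing the array removes your transposase source.

I am more concerned that you will certify an entire gene after reading only the spot where it was broken. Cells can trim back and recopy DNA around a break, and this probably allows mistakes at a distance even when the original position ends up perfect.

In flies, P-element excision lines with no remnant can carry indels of a few bases 1–2 kb from the insertion site. The evidence is slight, and the link to repair is inferred. For Mos1 in worms it is only a suspicion, but your excision also relies on host repair, and your read reaches just over 200 bases each way. If a line with such a lesion still laid eggs poorly, you would count it as restored and wrongly blame the defect on some other gene.

I would add one check before calling any line precise. Thaw the parent, and amplify overlapping fragments from it, your background strain and each homozygous candidate. Cover the full transcript and promoter, with no less than 2 kb on each side of the site. That distance is borrowed from flies and is only a starting point. Sequence every fragment, as a tiny indel leaves the band looking normal, and confirm new differences from a separate PCR. A true revertant should match the parent everywhere in that window outside the insertion site, and those are the lines to assay.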